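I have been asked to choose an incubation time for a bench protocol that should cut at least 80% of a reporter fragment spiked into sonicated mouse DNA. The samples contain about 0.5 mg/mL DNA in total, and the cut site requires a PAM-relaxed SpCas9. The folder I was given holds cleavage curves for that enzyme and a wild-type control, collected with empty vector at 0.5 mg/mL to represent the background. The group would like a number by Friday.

These curves arise as enzyme searches for its target while other DNA detains it, so they describe the particular DNA in the tube. Mine describe vector. Sonicated mouse DNA has far more sequence diversity and many ragged ends, though nobody can tell me which matters.

If I read the 80% time off these plots, I may promise a yield that never comes. Sheared genomic DNA near this dose can silence a relaxed variant. Even wild-type can start briskly and then stall with most target intact. That expectation rests on salmon DNA, so I need to check our material.

I will premix reporter with mouse DNA at 0, 0.01, 0.05, 0.2 and 0.5 mg/mL, run a separate vector series, add ribonucleoprotein, and quench samples from seconds to two hours. I will fit the cleaved share of total reporter to Y = A(1 − exp(−kt)), leaving A free and adding a second phase if needed.

For one phase, my answer is t = −ln(1 − 0.8/A)/k, which exists only when A exceeds 0.8. If the plateau falls short, I will recommend less input DNA before longer incubation.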